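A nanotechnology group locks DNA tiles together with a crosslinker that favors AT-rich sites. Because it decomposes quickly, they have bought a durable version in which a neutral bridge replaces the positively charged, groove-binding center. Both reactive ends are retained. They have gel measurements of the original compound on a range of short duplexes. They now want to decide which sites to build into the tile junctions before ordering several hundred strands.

Below saturation, crosslink yield roughly tracks affinity times reaction rate. With reaction rates unchanged, let the original AT-to-GC yield ratio be R. If removing the center weakens AT binding a-fold and, by relieving a clash, strengthens GC binding b-fold, the ratio becomes R/(ab). Nothing stops it at one: when ab exceeds R, the preference reverses, and AT-rich junctions may barely crosslink. Experimental support is thin, so test both compounds on matched AT-centered and GC-centered duplexes below saturation. Rank sites by crosslinked over total intensity, and design junctions from the durable version's own ranking.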